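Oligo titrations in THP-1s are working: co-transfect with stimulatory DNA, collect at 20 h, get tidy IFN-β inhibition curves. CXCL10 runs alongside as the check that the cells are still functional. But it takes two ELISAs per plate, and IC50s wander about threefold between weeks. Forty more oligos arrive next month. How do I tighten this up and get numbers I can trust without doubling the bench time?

Drop the routine CXCL10 ELISA and run a reference inhibitor on every plate. CXCL10 cannot show that the cells are functional: transfected G-rich oligos can shut down translation in THP-1s, silencing IFN-β while CXCL10 escapes. Use resazurin or CellTiter-Glo on the leftover cells instead.

First, look at your existing data. If CXCL10 stays high while IFN-β collapses, it may simply be saturated, but check a few oligos by IFNB1 qPCR at 4 to 6 hours. If the mRNA holds up, pulse with 1 µg/ml puromycin for ten minutes at six hours and blot for incorporation. A fall against total protein means the IC50 may reflect translational shutdown rather than sensing. Also add oligo to a positive supernatant to test for ELISA interference.

The drift most likely comes from transfection or cell state. Use one aliquoted DNA batch at about its EC70, fix the complexing time, and hold total nucleic acid constant with an inactive oligo of matching length and backbone, without G runs. Keep cultures below a million per ml, within a fixed passage window. Normalise to each plate's stimulated control and report IC50s relative to the reference.

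Screen the forty at three concentrations in duplicate, then give the best ten eight-point curves on three separate days, plus one qPCR and puromycin check. Retest those with oligo and DNA delivered separately to exclude competition for uptake, and freeze spare supernatant.

If ELISA time still limits you, a no-wash IFN-β assay such as Lumit or HTRF is the simplest swap. THP1-Dual cells are cheaper per well, but need checking against your existing curves.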